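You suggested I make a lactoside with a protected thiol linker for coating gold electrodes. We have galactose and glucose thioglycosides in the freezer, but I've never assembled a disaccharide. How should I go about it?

I'd start from lactose, which already has the linkage you need, and leave the thioglycosides in the freezer.

1. Buy β-lactose octaacetate, or make it with hot acetic anhydride and sodium acetate.
2. Couple it with 6-bromohexanol (2 equivalents) and boron trifluoride etherate (3 equivalents) in dry dichloromethane, from 0 °C to room temperature overnight. Expect roughly 40 to 60% after chromatography, with an anomeric coupling near 8 Hz confirming β.
3. Displace the bromide with potassium thioacetate (3 equivalents) in DMF at room temperature, and store it at this stage.
4. Just before coating, deacetylate with sodium methoxide (about 1.5 equivalents) in degassed methanol and neutralize with acidic resin. Any disulfide also binds gold.

If the coupling is poor, use the trichloroacetimidate with catalytic TMSOTf.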